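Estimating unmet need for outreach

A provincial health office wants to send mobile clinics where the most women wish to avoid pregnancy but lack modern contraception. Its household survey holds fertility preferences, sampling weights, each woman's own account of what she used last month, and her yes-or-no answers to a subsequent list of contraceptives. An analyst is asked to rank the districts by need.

The ranking depends on who is counted as a nonuser. Volunteered answers may seem sufficient for clinic methods, but naming each method can add from a couple of percentage points to ten or more to modern prevalence. In some places, reported implant and injectable use doubles. Because the gain varies locally, it can reorder districts.

For each district, calculate weighted modern-only (M), traditional-only (T) and concurrent (C) shares, first from volunteered answers and then with list answers added. The modern gain is ΔM + ΔC. Expect it to exceed the traditional gain when women are classified by their most effective method (ΔT). It can rival the traditional gain even when every method counts (ΔT + ΔC).

Next, estimate the number of women who wish to avoid pregnancy and report no modern method under each version, and compare the rankings.

Evidence from different research teams is mixed, and prompted answers may include overreporting. Wherever a district changes rank, compare interviewers and seek insertion or injection dates before assigning clinics.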